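Give two identical RNA sequences to a folding model trained on diverged relatives, and it can predict too many base pairs. It has probably learned that positions unchanged by evolution tend to be paired. In identical sequences every position is unchanged, so even the loops look like good candidates.

Now step into a hospital laboratory, where staphylococci are judged treatable if the clear zone around an antibiotic disc exceeds a cutoff shared across the genus. Resistant Staphylococcus pettenkoferi can pass, probably because its zones are normally so wide that even a shrunken one is enough. In both cases, what was typical of one group has been mistaken for a universal standard.

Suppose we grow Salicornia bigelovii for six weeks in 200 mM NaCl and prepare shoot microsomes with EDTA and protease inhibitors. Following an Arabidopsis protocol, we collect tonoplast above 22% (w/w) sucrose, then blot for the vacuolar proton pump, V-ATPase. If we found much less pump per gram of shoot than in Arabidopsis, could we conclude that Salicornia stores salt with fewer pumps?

Notice that one plant has supplied the definition by which we measure another, and such a definition fails wherever the two differ in the property it uses. Arabidopsis is our training set, density is our zone width, and 22% sucrose is our cutoff. Those other rules admitted too much, whereas this one would exclude too much: pumps in denser vesicles would sink, and we would call them absent.

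So no, we couldn't. Tonoplast need not be a plant's lightest membrane. Analogy can't tell you where it lies, but for these shoots the estimate is 1.11–1.13 g/mL, about 26–31% sucrose, well beneath our cut. Spin the microsomes on continuous 20–45% sucrose at 100,000 × g for about 14 hours in the cold. Take twelve fractions, read their densities, and calculate each one's share of total V-ATPase. Then put steps on either side of each species' own peak, and account for recovery before comparing the plants.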